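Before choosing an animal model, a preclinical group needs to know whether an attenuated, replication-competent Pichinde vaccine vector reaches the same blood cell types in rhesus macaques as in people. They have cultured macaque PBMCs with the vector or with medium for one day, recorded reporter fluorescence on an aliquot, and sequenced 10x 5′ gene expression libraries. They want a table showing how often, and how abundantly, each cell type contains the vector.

An RNA molecule becomes a count only if it is reverse transcribed, sequenced and assigned to a gene. For one cell, we can therefore write:

Expected counts = molecules present × capture probability × sequencing probability × assignment probability.

Consider capture first. The kit primes with oligo-dT, and arenavirus RNAs lack poly(A) tails, so it is tempting to set this term to zero and start again with custom primers. That is the mistaken step. Oligo-dT captures Pichinde RNA readily, possibly at internal sites, although the mechanism is unsettled. In human cultures, a day at a multiplicity of one leaves roughly a third of monocytes detectably positive. The existing libraries are thus worth analyzing.

Sequencing probability rises with depth, so aim for at least 30,000 reads per cell.

Assignment probability really is zero when the reference contains only macaque genes. Append the vector's NP, GP, L, Z and reporter coding sequences as annotated genes, and realign all samples. This change matters most.

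Counts can also come from RNA floating in the suspension. Medium controls should be negative, but they contain no ambient vector RNA and cannot measure it. Start with any vector count as the positive threshold, then raise it if empty droplets or lymphocytes from exposed cultures show appreciable background.

Two separate quantities follow for each animal and cell type. Frequency is positive cells divided by total cells. Load is depth-normalized NP expression among positives. Small denominators make both unstable, so enrich HLA-DR-positive cells with a macaque-reactive antibody in later runs if rare dendritic subsets matter. For host responses, compare positive, exposed negative and control cells within each type.

Because capture probability is unknown, zero counts cannot exclude infection, and positive counts do not establish productive infection. Performance in macaque cells is also unconfirmed, so treat this run as a pilot. Consider custom primers only if counts remain poor despite clear reporter fluorescence.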